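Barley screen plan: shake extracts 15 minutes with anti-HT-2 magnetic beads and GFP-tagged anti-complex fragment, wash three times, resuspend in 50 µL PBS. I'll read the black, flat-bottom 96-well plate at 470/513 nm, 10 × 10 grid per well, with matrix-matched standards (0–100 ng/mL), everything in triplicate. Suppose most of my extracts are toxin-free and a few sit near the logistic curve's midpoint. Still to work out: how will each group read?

The fluorescence sits on beads that settle unevenly, so is a 10 × 10 grid dense enough? Across a well roughly 6.5 mm wide, readings fall about 0.6 mm apart, which averages out ordinary patchiness. Standards are sampled identically, and triplicates reduce the remaining scatter, so the grid won't distort the calibration.

The GFP fragment binds only antibody that has captured HT-2, so signal rises with toxin. Toxin-free extracts will read low, alongside the 0 ng/mL matrix standard, because unbound fragment washes away. The few positives will be clearly brighter, about halfway between the lower and upper plateaus, where the curve is steep and concentrations interpolate well.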